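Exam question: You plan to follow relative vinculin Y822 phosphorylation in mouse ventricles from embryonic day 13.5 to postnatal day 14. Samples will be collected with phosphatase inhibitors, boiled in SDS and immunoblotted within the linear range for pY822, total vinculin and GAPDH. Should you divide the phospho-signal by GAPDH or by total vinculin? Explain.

Model answer: Loss of phosphate during extraction is the obvious concern, but the inhibitors address it.

Using one antibody to represent all forms of a protein can undercount any whose epitope is inaccessible. In fixed developing heart, the total monoclonals V9131 and V4505 miss the cytoplasmic pY822 puncta, possibly because of the protein's conformation. That failure, however, concerns protein fixed in place in tissue. These samples are unfolded and separated from their binding partners, and denaturing blots are an accepted way to follow this age trend.

Divide by total vinculin as usual, since GAPDH would confound phosphorylation with changes in vinculin abundance. Subtract background, calculate the ratio for each sample, and expect it to decline with age.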